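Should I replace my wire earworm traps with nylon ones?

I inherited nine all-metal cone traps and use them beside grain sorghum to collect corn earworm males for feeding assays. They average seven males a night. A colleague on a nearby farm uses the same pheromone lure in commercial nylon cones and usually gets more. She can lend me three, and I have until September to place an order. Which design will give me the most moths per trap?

Hold off on ordering, because some cheesecloth may make your own traps just as good. Commercial nylon cones are usually white, and night-flying males appear to use contrast with the foliage alongside scent. Plain metal can catch less than half as many, although counts from different farms cannot establish that in your case.

Sheathe three of your cones and their collectors in white cheesecloth, attaching the pieces individually so that the tops come off. Keep the weave and layers uniform, the flight path into the collector open, and the cloth clean. Expect an improvement over bare wire, but anywhere from slight to severalfold. Wrapped traps might even beat nylon, though there is little evidence on that point.

To decide, set out three groups, each containing a wrapped, a bare and a nylon trap. Give them matching lures and entrance heights, with no leaves hiding them. Shift them nightly until each has occupied every spot in its group several times. Divide each catch by its group's total that night, and examine those fractions, the raw numbers and survival. Buy nylon only if it delivers more live males than wrapped wire.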